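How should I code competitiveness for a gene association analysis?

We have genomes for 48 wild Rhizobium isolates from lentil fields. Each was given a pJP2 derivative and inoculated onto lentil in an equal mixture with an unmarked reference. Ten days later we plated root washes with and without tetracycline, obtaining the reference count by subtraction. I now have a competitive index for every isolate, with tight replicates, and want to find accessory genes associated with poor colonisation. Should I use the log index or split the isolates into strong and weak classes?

Best answer: Each resistant colony comes from a cell that both colonised the root and kept its plasmid, so your index blends two traits. Despite its RK2 par genes, pJP2 is readily lost by some wild isolates, perhaps a quarter on limited evidence. Subtraction then credits their plasmid-free cells to the reference. With retention r, an equal competitor scores r/(2−r), or one third at half retention. Either coding could therefore find genes for plasmid maintenance.

Repair the phenotype first:

1. Grow every isolate alone for about 20 generations without antibiotic, plate nonselectively and patch at least 100 colonies onto tetracycline.
2. Repeat the patching from singly inoculated lentils at day ten. This resistant fraction is r. Values near 100% need no correction.
3. Where loss occurs, identify sensitive colonies from mixtures by strain-specific PCR. Failing that, approximate the true count as resistant count divided by r, before subtracting.
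4. Recalculate [p/(1−p)]/[p₀/(1−p₀)] from the corrected final and initial shares, p and p₀.

Retest badly affected isolates with a chromosomal marker validated against the parent, then analyse the log index.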